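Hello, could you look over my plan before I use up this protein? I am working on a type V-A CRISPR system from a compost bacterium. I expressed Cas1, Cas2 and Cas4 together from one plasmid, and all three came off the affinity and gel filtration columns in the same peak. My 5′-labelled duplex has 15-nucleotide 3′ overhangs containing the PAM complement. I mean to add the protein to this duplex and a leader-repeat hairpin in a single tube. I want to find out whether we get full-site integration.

The usual approach is one incubation containing everything, and its flaw appears when type V-A proteins have been purified separately. Cas1 can then switch off Cas4, leaving long overhangs untrimmed and giving no detectable integration. In that situation, micromolar Cas4 needs time alone with the DNA.

Your three proteins were co-expressed and co-purified, however, and that kind of preparation can integrate untrimmed pre-spacers directly. Go ahead with your single tube. There is no reason to split the complex or make free Cas4 for a pretreatment.

1. Prepare 20 mM HEPES at pH 7.5 with 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Use fresh DTT, because Cas4 is inactive without reductant.
2. Add your duplex to about 10 nM and the hairpin to 150 nM.
3. Start the reaction with the complex. Try a short dilution series, since you don't yet know how much of your preparation is active.
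4. Incubate at 30 °C, taking 30 minutes as your starting time.
5. Quench with EDTA and proteinase K, then run a denaturing polyacrylamide gel. Work out the expected half-site and full-site lengths from your hairpin beforehand, so that you can assign the bands.

Include a lane without protein and a lane without target. As a positive control for the integrase, use a pre-trimmed duplex of 27–29 nucleotides overall with overhangs of 4–6. A complex made in the same way with catalytically inactive Cas4 will show whether the processing belongs to Cas4 or to a contaminating nuclease.

Experience with these complexes is limited, so let those controls establish how yours behaves. A target-dependent band of the predicted full-site length answers your present question. If you later want to say that the PAM was removed correctly or that insertion has a preferred orientation, sequence the junctions first.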